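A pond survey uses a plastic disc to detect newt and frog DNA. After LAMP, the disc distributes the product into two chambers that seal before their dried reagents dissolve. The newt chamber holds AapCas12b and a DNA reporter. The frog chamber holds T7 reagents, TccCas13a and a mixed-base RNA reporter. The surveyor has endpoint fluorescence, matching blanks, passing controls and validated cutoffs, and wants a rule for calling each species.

Begin with the source of the light. A reporter fluoresces when cleaved, so a reading consists of background plus the cleavage caused by every active enzyme that can reach it. Before the reporter runs low, the frog reading is approximately F = B + S + X, where B is background, S comes from TccCas13a, and X comes from AapCas12b.

In a shared reaction, X can be substantial, because activated AapCas12b can cut mixed-base RNA although it spares poly(U). Subtracting a blank would not remove X, since blanks contain no activated enzyme. Observations of this effect are inconsistent between labs, so anyone sharing a chamber should measure it using the Cas12b target alone.

On this disc, the chambers seal before the enzymes dissolve. AapCas12b never meets the RNA reporter, so X is zero and S = F − B. The newt chamber likewise contains just one detection enzyme.

The ordinary rule therefore follows. Subtract each chamber's matching blank, and call the species detected when the remainder exceeds its validated cutoff. No enzyme or reporter needs changing.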